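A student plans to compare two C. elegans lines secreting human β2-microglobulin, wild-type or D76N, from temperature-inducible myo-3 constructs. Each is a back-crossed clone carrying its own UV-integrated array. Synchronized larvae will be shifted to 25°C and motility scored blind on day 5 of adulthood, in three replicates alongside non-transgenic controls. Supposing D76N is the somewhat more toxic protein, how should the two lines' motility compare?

Motility reports how well muscle and nerve are working, so it reflects both how harmful each β2-microglobulin molecule is and how much of it the worm makes. The shared promoter doesn't equalise that amount. Each array contains its own number of copies, often tens to hundreds, and lands at its own site with its own degree of silencing. Back-crossing removes unlinked UV damage but preserves all of this, along with closely linked mutations.

To change the answer, the dose difference need only rival a modest difference in toxicity. Independent arrays can easily differ severalfold in expression, and aggregation depends steeply on concentration. Selection may also favour a weakly expressing D76N line if leaky expression makes strong ones sickly.

Imagine the two proteins were equally toxic. You could still see a clear, reproducible motility gap, with both lines slower than non-transgenic worms. The three replicates would simply remeasure the same two integration events.

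So the ranking can't be predicted from these lines as described. D76N should move worse at matched expression, but here it could look worse, equal or better. I would have the student measure transgene mRNA and total β2-microglobulin, including insoluble material, after the shift and on day 5. Both matter because the variant may itself alter secretion or turnover. Worse motility with equal or lower D76N expression would support greater toxicity. The stronger design uses single-copy insertions at one locus, if they give a phenotype, or several independent lines per variant with motility plotted against expression.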